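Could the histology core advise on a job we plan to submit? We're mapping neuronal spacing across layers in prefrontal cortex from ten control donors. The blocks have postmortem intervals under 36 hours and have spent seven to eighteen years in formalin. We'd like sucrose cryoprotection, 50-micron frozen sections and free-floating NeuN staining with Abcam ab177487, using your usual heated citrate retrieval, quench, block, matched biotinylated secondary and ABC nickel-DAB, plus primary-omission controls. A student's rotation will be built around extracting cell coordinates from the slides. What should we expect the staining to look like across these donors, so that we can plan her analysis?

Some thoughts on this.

Postmortem intervals under 36 hours may add some variation, but would not alone make me expect failure. Sucrose should limit freezing damage, and free-floating 50-micron sections usually allow workable penetration. The quench handles peroxidase, while primary omission will reveal background from endogenous biotin or the secondary.

The formalin concerns me more, because it has kept modifying protein throughout seven to eighteen years of storage and may have acidified too. NeuN detection is sensitive to prolonged fixation, even when the cells remain structurally well preserved, although not every lab finds the same loss. Heated citrate reverses some masking, and this rabbit monoclonal may behave differently from the classic mouse clone, but I would not count on either overcoming that many years. Nickel-DAB can only amplify antibody that has bound, and omission controls cannot reveal missed neurons.

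That matters especially for spacing, since every unstained neuron becomes a false gap. If small or weakly expressing cells disappear first, the error will differ by layer and could look like real anatomy. Adjusting for storage time would not recover those coordinates.

I therefore expect weak, patchy or absent staining in many of these donors, possibly all. Older blocks may be worse, though probably not in a tidy order. I am fairly confident that the series will be too incomplete for unbiased mapping, but cannot predict individual blocks.

Plan her analysis around Nissl staining, which tolerates long fixation much better, with neurons distinguished from glia by morphology. Before the rotation, have us pilot adjacent Nissl and NeuN sections from the shortest, middle and longest stored blocks, alongside briefly fixed human cortex as a positive control. NeuN should supply her coordinates only if its counts match Nissl layer by layer.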